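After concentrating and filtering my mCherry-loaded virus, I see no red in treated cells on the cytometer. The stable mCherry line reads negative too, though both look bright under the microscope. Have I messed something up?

Probably not. Your stable line is bright under the microscope yet also reads negative, so the cytometer setup is the main suspect, and this run says little about your prep.

Most likely, you're using the wrong laser or detector. mCherry is excited well at 561 nm and very poorly at 488 nm, while the red laser at about 640 nm essentially misses it. Check the instrument configuration for a 561 nm laser paired with a filter near 610/20. Channel names can mislead, since one labelled PE-Texas Red may run off either the blue or the yellow-green laser.

If the optics are right, the next candidate is the acquisition settings. Confirm that the laser is on, turn compensation off, and run the stable line alongside its parental cells. Gate on intact single cells, use a log or biexponential axis, and raise the gain until the parental cells sit just above the noise. A mixture of the two should give two clear peaks. Look through any other channels in your saved files as well, in case the signal was recorded elsewhere.

Less likely is an instrument fault, such as a failed laser or incorrect laser delay. Multicolour calibration beads will settle that in minutes: if they also look dim in that channel, take it to whoever maintains the machine.

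If there is no suitable laser, borrow another cytometer or quantify by microscopy, using a nuclear stain, fixed exposures and untreated cells to set the threshold. To hold samples for a day or two, fix in 2% formaldehyde for 15 minutes, wash, and keep them dark at 4°C.

Once the control works, rerun the treated cells. Delivered protein is usually dimmer than stable expression, so compare median fluorescence as well as percentage positive. Wash and trypsinise first to reduce surface-bound virus, bearing in mind that particles trapped in endosomes will still count as red.

If delivery then proves weak and this is baculovirus carrying free mCherry, look at your filtration. Filtering concentrated stock can sharply cut protein delivery with little change in titre, possibly by tearing the envelope. Next time, filter only the dilute supernatant, then concentrate aseptically. To check the effect, refilter a small portion and compare delivery at the same non-saturating dose.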